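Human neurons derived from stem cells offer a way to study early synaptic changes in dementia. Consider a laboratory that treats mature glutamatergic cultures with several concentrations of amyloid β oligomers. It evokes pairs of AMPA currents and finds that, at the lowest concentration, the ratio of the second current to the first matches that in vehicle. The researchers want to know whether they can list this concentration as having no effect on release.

A synaptic current reflects both the transmitter released and the receptors ready to respond. The paired-pulse ratio normally falls as release probability rises, but a simultaneous receptor change could cancel that fall. In particular, if amyloid desensitizes AMPA receptors at rest, the first stimulus may cause less additional desensitization, making the second response relatively larger.

This proposal comes from mouse slices and awaits replication. Laboratories also disagree over whether desensitization normally reduces the ratio, so test it in the human cultures themselves.

The most valuable step is to observe vesicles directly. Express a pHluorin reporter or load terminals with FM1-43, stimulate treated and vehicle cultures identically, and compare evoked brightening or dye loss. Do this at every concentration, because low doses can promote release whereas higher doses can depress it, and the turning point may depend on the preparation.

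Pharmacology provides secondary evidence. Block desensitization in both groups with 100 µM cyclothiazide, keeping solvent and duration equal. Since the drug can itself affect release and inhibition, follow cultures without it over the same period. Allow at least 10 minutes for stabilization, and check that growing responses do not trigger spikes. Record pairs at several intervals, including 25 and 50 ms, then add oligomers or vehicle and repeat after 30 minutes, still in cyclothiazide. Divide the mean second response by the mean first, and compare changes between groups. A smaller ratio with a larger first response suggests enhanced release, and the converse suggests reduced release.

To examine masking itself, add cyclothiazide after treatment in separate cultures. Subtract the ratio change it causes under oligomers from the change under vehicle, and test that interaction. Masking predicts a positive difference and greater response growth under oligomers. It gains no support unless the control ratio rises.

Imaging carries more weight when the approaches disagree. An unchanged ratio alone cannot establish a no-effect concentration.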